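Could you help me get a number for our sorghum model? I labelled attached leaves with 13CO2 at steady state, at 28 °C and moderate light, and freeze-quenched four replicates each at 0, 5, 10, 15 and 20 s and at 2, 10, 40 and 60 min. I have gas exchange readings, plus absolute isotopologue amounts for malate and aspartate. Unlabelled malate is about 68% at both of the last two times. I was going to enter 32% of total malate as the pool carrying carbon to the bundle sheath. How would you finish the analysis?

Keep 32% as a ceiling. Forty minutes is probably long enough for malate outside the C4 cycle to acquire label, and even a flat endpoint counts it with the shuttle pool. Get your model input from the early samples, using aspartate to track the cycle. It shares malate's precursor, oxaloacetate, and very little of it is inactive.

1. Inspect unlabelled aspartate (m0). You want a single decline towards zero, usually to under 10–20% at 2 min.
2. Convert both acids' m0 amounts to percentages. Plot malate (y) against aspartate (x) for your twenty samples from 0–20 s, without averaging replicates.
3. Fit y = a + bx, excluding all later samples. Shorten the window if the residuals bend.
4. Report **100 − a** as the active percentage, with its confidence interval. An intercept of 84, for example, would mean 16% is active.
5. Multiply total malate T by (100 − a)/100 for your model's pool size.
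6. Remove T × a/100 from each m0 amount, retain the m1–m4 amounts and recompute the percentages.
7. Look for corrected m0 close to zero at about 2 min and an m1 peak of roughly 75–90%, which your sampling may miss. Expect negative m0 later, as slower pools label, and leave those points out of the kinetics. An early match to aspartate is automatic and provides no validation.
8. Add the 0–5 s slopes of the two acids' absolute m1 amounts. The sum should at least equal net assimilation. This checks label delivery but cannot verify the active fraction.

The fit assumes similar labelling rates for both active pools. Slower malate turnover biases it downwards, while substantial inactive aspartate biases it upwards. Findings across labs are mixed and independent confirmation is lacking, so set your result beside the 32%. The difference could be twofold or more, but it may be slight in your sorghum.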